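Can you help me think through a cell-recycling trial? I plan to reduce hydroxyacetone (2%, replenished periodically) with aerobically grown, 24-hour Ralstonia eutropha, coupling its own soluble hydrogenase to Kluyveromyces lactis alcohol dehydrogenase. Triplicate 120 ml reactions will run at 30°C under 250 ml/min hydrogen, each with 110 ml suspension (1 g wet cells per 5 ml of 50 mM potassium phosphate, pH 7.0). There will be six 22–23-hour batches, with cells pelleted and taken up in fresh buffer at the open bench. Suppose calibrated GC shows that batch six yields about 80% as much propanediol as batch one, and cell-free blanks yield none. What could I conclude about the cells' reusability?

You could conclude that the cells are reusable for at least six batches, keeping about 80% of their per-batch output over roughly five and a half days of reaction. That averages about a 4% loss per reuse, and the blanks show that the reduction requires the cells.

Handling in air would be a concern with many hydrogenases, but the soluble NAD-reducing enzyme of R. eutropha is oxygen tolerant and normally works during aerobic growth. Your cells were already grown in air, and each brief exposure at the bench is followed by nearly a day under hydrogen, whose reducing conditions favour reactivation. Open-bench transfers should therefore cost little activity, and you have no need for anaerobic harvesting.

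The result would also mean that hydrogen-driven NADH regeneration and the alcohol dehydrogenase both remain functional through five buffer changes without added cofactor. The 20% decline includes any cells lost during pelleting, which makes it a fair measure of the recycling process. Report each batch's yield relative to the first, with the spread of your triplicates.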